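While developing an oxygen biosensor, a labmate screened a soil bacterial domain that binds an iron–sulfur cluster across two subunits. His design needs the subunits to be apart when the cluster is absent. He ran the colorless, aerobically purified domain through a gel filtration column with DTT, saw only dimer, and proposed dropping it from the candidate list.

Rejection is premature. Metal acquired during expression can clamp the cluster cysteines together without coloring the sample, even in DTT, so this trace need not represent empty protein. He should incubate it overnight at room temperature with 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0, then repeat the run against an untreated control at equal loading. If it becomes monomeric, he should confirm that a folded cysteine-to-alanine variant stays monomeric and that anaerobic cluster loading, after chelator removal, pairs only the original. The domain would then remain a candidate, provided stray metals can be excluded.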